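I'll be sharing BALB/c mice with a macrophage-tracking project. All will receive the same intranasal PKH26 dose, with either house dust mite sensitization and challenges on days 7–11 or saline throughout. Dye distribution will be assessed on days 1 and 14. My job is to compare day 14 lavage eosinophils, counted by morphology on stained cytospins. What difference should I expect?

People will ask whether instilling dye irritates the airway, but both groups get the same dose, so that is controlled. A subtler issue is that the label is inspected only before and after the response, which lets temporary changes escape. In this model, dendritic cells can take up PKH26 during challenge week while monocytes and granulocytes remain negative. Anyone inferring residency from dye could then overcount resident macrophages despite clean endpoint checks.

That may well happen in your mice, but it can only distort an answer that depends on which cells carry dye. You identify eosinophils by their nuclei and granules, so fluorescence never enters your count. Expect substantially more eosinophils after allergen and very few after saline. Keep the planned harvest, do your usual differential counts, and report percentages and totals.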